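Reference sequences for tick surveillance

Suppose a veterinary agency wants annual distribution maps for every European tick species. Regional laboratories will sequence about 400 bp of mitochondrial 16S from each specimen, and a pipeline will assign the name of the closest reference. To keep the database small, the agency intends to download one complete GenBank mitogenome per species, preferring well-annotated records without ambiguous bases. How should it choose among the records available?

Choose each mitogenome only after confirming that its 16S amplicon groups with independently identified ticks of the same name. Completeness is no assurance. JN248424.2 is labelled *Ixodes ricinus*, yet its barcode is identical to that of *I. acuminatus*. Whether the record is defective or its source carried another species' mitochondria, using it would put *I. acuminatus* on the *I. ricinus* map at any identity threshold.

Search GenBank for 16S from every expected species, including synonyms. Cut the amplicon region from each candidate mitogenome, align it with several independently identified records per species, and build a bootstrapped maximum-likelihood tree. The pipeline cannot report a species it lacks, so fill gaps by sequencing two to five morphologically identified specimens of each.

Where a candidate falls outside its species, a sensible starting remedy is to withhold it until verified, then test the revised database on known ticks not used to build it. Doubtful specimens keep provisional names until morphology and COI support them. The agency should load only the mitogenomes that pass, and pick another record for *I. ricinus*.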